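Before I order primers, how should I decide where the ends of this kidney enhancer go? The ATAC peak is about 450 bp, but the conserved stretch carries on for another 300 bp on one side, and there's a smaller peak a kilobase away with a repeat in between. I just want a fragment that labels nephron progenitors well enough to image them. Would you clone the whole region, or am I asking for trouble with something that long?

I'd clone the whole region. It comes to roughly 2 kb, which is routine for PCR and reporter plasmids, and for imaging you have more to lose by trimming a useful site than by carrying spare DNA. Keep the repeat if it's an ordinary SINE or similar.

Put the ends about 100 bp beyond the outermost peak or conserved sequence, in unique, poorly conserved DNA. Stop short of any neighboring promoter or strong CTCF site. If you can, check both peaks in sorted or single-cell data, since a small peak in whole kidney may belong to another cell type. SIX2 binding or H3K27ac in progenitors would be encouraging, whereas a second peak that opens only in stroma or tubules is a reason to leave it out.

Order one extra primer so you can also make a fragment of about 950 bp, covering the main peak, the conserved extension and the margins. That becomes the better choice if the long version labels unwanted cells, space is tight in an AAV, or the repeat is a long tandem array that won't clone stably.

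Use primers with 20 to 25 annealing bases and a Tm near 60°C, plus 20 to 25 base overlaps for Gibson assembly, and check them by in silico PCR. Amplify from a BAC or 50 to 100 ng of genomic DNA with a high-fidelity polymerase for about 30 cycles, adding 3% DMSO if it's GC-rich. Place the insert upstream of a minimal promoter and a bright fluorophore, nuclear for counting or membrane-targeted for shape, and sequence the whole plasmid.

Test both versions beside the promoter-only vector, with a ubiquitous second color to show that delivery reached the cap mesenchyme and a SIX2 stain to confirm identity. If labeling is specific but dim, try two or three copies of the short fragment. Expect some carryover into early nephrons, because fluorescent protein outlasts the progenitor state.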